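**When does a change in light belong to the thing being measured?**

In lamp-lit brain slices, recordings with the voltage indicator Archon1 can fade unexpectedly fast. The camera collects everything that glows, so the tissue's own fluorescence may be what is fading. Unlabelled slices are used to estimate its share.

Through a mouse's cleared skull, running can brighten and then dim a fluorescent protein that cannot sense calcium, imitating neural activity. Blood absorbs the light, and narrowing vessels possibly explain the rise. Both measurements are open to contributions from the specimen itself.

**Apply it.**

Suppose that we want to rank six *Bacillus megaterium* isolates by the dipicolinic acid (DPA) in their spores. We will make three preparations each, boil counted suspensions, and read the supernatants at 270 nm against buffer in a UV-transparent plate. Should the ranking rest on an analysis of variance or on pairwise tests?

| Part | Slice | Skull | Spores |
|---|---|---|---|
| Target | Indicator light | Calcium response | DPA |
| Other contributor | Possibly tissue glow | Possibly blood | Other ultraviolet absorbers |
| Matched control | Unlabelled slice | Calcium-insensitive protein | Unboiled aliquot |

Either test would compare total absorbance, so an isolate shedding more protein or nucleotide could rank too high. In *Clostridium difficile*, spores with negligible DPA can give high A270 without boiling, and matching boiled readings do not establish normal content. For *B. megaterium*, this is a suspicion to check.

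Split every preparation, boiling half for an hour and holding half at 37°C. Pellet, read both supernatants, and subtract. Unlike an unlabelled slice, this control may contain target, because DPA can leak. Therefore confirm both supernatants by terbium fluorescence, using standards in the same buffer as the samples and checking recovery of a DPA spike. High unboiled absorbance with little terbium signal would indicate interference. Run the analysis of variance on confirmed DPA per spore, with preparations as the replicates.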